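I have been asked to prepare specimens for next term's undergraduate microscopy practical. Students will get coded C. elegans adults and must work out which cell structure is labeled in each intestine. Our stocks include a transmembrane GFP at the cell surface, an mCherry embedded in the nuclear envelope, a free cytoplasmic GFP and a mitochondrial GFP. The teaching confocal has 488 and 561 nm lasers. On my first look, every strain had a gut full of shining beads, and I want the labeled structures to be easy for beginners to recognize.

Most people would mount everything alive and turn up the contrast, assuming that heat would ruin the fluorescent proteins. But the beads are granules with fluorescence of their own, and contrast enhances them too. A quick scald takes away nearly all of that light on both our laser lines and generally leaves membrane-anchored labels intact.

So I will heat only the surface and envelope strains. Each rinsed pellet gets about 1 ml of 95°C water, with no anesthetic or fixative, followed by prompt cooling and fresh S medium. I will test from a few seconds up to a minute and use the minimum that darkens the beads. Refrigerated at 4°C with sodium azide, they should last about six months.

The cytoplasmic and mitochondrial strains must be shown alive, as would peripheral membrane or nuclear interior labels, because heating dims or disrupts them.

With so little formal evidence, I will first view each batch beside living siblings and untagged worms, changing no settings, to verify pattern and brightness. My handout will explain that the round lumen is an artifact of heating.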